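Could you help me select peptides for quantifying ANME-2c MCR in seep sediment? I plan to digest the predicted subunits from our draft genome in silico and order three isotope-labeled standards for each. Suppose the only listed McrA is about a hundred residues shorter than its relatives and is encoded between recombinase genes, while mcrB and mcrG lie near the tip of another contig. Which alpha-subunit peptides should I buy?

Hold the order until you have searched the DNA from mcrG to the contig tip, in all six frames, against a complete McrA. Several ANME-1 drafts with this arrangement contain an unlisted mcrA fragment there. If yours does too, standards from the listed protein could miss the operon's product.

Align both pieces to the reference. Overlap with different flanking genes favors two loci, in which case the short protein should not represent the operon. Take alpha-subunit peptides from the operon-linked sequence, and if that is too short to yield any, sequence across the gap before buying.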